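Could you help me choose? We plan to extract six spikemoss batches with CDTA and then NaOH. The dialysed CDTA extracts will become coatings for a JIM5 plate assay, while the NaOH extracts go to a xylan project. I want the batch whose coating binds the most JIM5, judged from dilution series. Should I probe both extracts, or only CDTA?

Saturation could hide differences between batches, but your dilution series will expose it. Reading just one fraction does give me pause, because whatever dissolves elsewhere goes uncounted. That misleads whenever the fraction is taken to represent the whole sample. In spikemoss, most pectin signal comes out in NaOH, where JIM5 still detects homogalacturonan, so a survey of the wall using CDTA alone would badly understate it.

Your coating, however, is the CDTA extract itself. Plenty of homogalacturonan may leave with the xylan project's tubes, but none of that will reach your plates, and measuring it couldn't change which coating wins. Probe only the CDTA extracts with JIM5, compare them at matched dilutions below saturation, and take the strongest batch.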